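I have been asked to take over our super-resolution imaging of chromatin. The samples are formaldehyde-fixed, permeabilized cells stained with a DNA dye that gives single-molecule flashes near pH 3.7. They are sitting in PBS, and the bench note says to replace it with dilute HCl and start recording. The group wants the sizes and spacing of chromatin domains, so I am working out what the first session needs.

These measurements need nuclei that keep their dimensions, and fixation won't guarantee that. A sudden drop to about pH 3.6 can remove roughly 40% of their volume within ten minutes, even in nearly salt-free water, where I would have predicted swelling. Slow acidification distorts much less and gives better localizations. I will therefore seal the cells in fresh PBS with 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase, and wait three to five hours, following pH in a duplicate. The shrinkage estimate rests on limited evidence, so I will also compare confocal volumes before and afterward.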